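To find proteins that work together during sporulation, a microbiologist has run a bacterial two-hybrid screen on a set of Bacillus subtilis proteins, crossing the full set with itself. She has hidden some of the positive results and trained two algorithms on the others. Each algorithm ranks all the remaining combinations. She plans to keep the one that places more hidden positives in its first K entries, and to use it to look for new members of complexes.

Crossing N proteins with themselves produces N self-pairs and N(N−1)/2 pairs of different proteins. If S and E of these interact, the base rates are a = S/N and b = E/[N(N−1)/2]. A protein needs only one self-compatible surface to form a homodimer, whereas it binds very few of its possible partners, so a is typically much larger than b.

Now take an algorithm that guesses blindly but spends a fraction f of its list on self-pairs. Its expected share of true interactions is fa + (1−f)b. Raising f from zero to one multiplies that share by a/b without revealing any partner. Hiding positives at random roughly preserves this advantage, and a new assay preserves it because the homodimers are real.

A fair comparison must therefore fix f. Count each algorithm's self-pairs to see how much f differs. Then set f to zero by deleting self-pairs from candidates and hidden positives, keeping training pairs excluded. Take the first K again and compare hits/K. Compare self-pair rankings separately. She should choose on the off-diagonal result.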